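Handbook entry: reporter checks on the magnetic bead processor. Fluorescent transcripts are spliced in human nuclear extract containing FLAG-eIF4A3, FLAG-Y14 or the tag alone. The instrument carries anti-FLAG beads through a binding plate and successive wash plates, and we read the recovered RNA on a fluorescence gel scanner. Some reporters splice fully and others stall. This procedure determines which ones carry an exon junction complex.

1. Divide each reaction between two wells without crosslinking, which the locked eIF4A3–MAGOH–Y14 clamp does not need.

2. Use mild buffer for both, adding 1% Empigen BB to one well and all its washes. Mild buffer alone also preserves eIF4A3 that is merely recruited to spliceosomes.

3. Score deposition when both baits recover RNA above tag-only background in Empigen. Y14 works despite binding indirectly, because the assembly stays intact.

4. Compare paired wells for a normally spliced reporter, since yield on this instrument needs checking.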